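A little arabinose, added to turn on a replacement gene, can restore a lost trait in certain bacterial metabolic mutants that never received the gene. How it does so is unknown. Only a mutant given empty vector and the same sugar reveals that the gene may deserve no credit.

In fly neurons, an expressed silencing hairpin can activate the energy sensor AMPK without having any target, possibly by occupying the silencing machinery. Controls with no hairpin miss this. Both experiments use a tool that changes the readout independently of the gene under study.

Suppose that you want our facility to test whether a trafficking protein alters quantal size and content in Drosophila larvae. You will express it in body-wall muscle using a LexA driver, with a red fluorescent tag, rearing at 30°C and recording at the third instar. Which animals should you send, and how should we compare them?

Your driver occupies the position of the sugar or hairpin, since it comes with the treatment and may be active itself. Against wild type, its effects would be ascribed to your protein. For LexA this is a suspicion, which a driver-only versus wild-type comparison should settle.

We ask because muscle Gal4 drivers at 30°C can depress quantal size by 35–40% and elevate quantal content by about 50%, through an unknown mechanism. Driver and driverless controls then define different baselines, and a rule requiring a difference from both rejects real losses of compensation.

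Send wild type, driver heterozygotes, transgene-only and expressing larvae, reared together. We will judge your protein against the driver, and the undriven transgene against wild type. Unlike the cases above, a matched control is not enough here, because heat combined with receptor impairment can make compensation fail. If release changes, send the same four genotypes reared at 25°C, with expression verified.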